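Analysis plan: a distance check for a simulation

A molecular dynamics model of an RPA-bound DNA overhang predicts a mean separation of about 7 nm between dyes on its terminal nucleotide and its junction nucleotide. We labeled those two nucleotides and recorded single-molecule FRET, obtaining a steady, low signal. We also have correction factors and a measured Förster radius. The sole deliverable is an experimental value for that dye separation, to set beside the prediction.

The standard analysis converts one dye pair's efficiency into a distance, and its weakness is that it can miss a tip looping toward some unlabeled part of the duplex. That matters when low FRET is offered as proof of extension, and several acceptor positions must then be compared. Our deliverable concerns only the two labeled sites, so this construct is sufficient. We will fit the corrected peak, calculate r = R0(1/E − 1)^(1/6), and report an approximate separation, allowing for dye orientation and averaging within frames.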